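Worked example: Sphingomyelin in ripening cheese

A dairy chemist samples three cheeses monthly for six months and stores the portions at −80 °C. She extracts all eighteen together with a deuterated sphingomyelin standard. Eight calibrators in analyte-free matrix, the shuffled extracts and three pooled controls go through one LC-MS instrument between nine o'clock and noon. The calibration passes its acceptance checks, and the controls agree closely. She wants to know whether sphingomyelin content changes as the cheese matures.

One calibration line is appropriate here. When injections extend over days, a sphingolipid's response relative to its deuterated standard can drift, so each plate needs a curve and each sample takes the closest in time. These six months, however, describe only the sampling. The measurements took three hours, leaving every extract close to the calibrators already.

The chemist therefore fits area ratio R against concentration C as R = a + bC, with 1/C weighting. She converts all eighteen ratios using C = (R − a)/b, adjusts for extract volume and sample mass, and compares the ages.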